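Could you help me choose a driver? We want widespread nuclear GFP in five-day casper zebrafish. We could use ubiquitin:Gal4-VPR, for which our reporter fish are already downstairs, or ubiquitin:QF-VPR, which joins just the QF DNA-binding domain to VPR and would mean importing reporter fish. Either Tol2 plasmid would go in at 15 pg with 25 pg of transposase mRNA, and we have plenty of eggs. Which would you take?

Many people would object that QF is toxic, but that reputation comes largely from its middle domain, which your fusion lacks.

I'd pay more attention to how widely and how long either protein will be made. Under sustained exposure, two tools that perform the same task need not be equally kind to the host, and a quick activity test won't separate them. Both your drivers should light up their reporters within hours. Convenience would then favour Gal4, and you would discover the price only as the dishes emptied.

Import the fish and use QF-VPR. With your promoter and doses, most embryos tolerate it, whereas Gal4-VPR kills virtually all of them by day five. The activation domains match, which points to Gal4's DNA-binding domain, although how it does harm is unknown. Your plentiful eggs won't make up the difference, because the odd survivor probably expresses very little driver.

Thresholds need measuring locally, so try 1, 3, 7.5 and 15 pg, always with transposase, using about 100 embryos per condition across three clutches. Add transposase alone and a frameshifted driver with transposase, to separate harm from the protein from harm from delivery. Score normal, deformed and dead larvae through day five, and take the dose that gives the most healthy, bright ones.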